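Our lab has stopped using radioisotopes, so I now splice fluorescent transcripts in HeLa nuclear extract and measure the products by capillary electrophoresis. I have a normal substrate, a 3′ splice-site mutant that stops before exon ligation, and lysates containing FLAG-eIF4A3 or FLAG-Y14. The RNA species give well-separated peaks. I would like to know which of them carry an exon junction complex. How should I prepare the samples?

Most people would begin with a gentle eIF4A3 pulldown, but that also captures splicing complexes that have merely recruited the protein. Your detector cannot tell the difference, so make the distinction on the beads with 1% Empigen BB. This detergent removes loose association, while eIF4A3 locked onto RNA by MAGOH–Y14 survives. Even Y14, which holds RNA indirectly, works without crosslinking.

1. Add versions of both substrates with a 15-nucleotide first exon, which is too short for deposition.
2. Splice for two hours with each tagged lysate present, including a tag-only control.
3. Immunoprecipitate half in mild buffer. Give the other half 1% Empigen throughout binding and washing.
4. Digest with proteinase K, purify the RNA and run it alongside 12% input.
5. From the peak areas, calculate recovery as [(pulldown − tag-only)/input] × 0.12.

Score resistant peaks as deposition. The stalled short-exon RNA should appear only with eIF4A3 in mild buffer. Support for this approach is qualitative and covers one substrate family, so compare the halves to learn your own losses.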